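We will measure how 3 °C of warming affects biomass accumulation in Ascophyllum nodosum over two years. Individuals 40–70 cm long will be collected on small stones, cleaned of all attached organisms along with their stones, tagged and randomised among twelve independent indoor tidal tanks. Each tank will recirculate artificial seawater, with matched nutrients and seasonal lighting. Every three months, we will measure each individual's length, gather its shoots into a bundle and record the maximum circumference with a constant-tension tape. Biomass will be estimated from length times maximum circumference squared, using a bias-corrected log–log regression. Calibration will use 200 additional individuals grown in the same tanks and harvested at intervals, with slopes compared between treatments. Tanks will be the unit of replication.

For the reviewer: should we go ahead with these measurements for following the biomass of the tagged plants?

Length times circumference squared approximates the volume of a bundled plant, which suits a seaweed that gains much of its mass through lateral branches and new shoots. Length alone could level off, or fall after breakage, while biomass continued to rise. Circumference captures that additional growth, and the constant-tension tape limits the handling error that squaring would magnify.

The main question is whether the relationship holds for two years. Plants may outgrow an initial calibration, and a larger bundle need not contain proportionally more tissue if branching or bladder volume changes. Warming could also alter shape or the timing of receptacle growth and shedding, making a change in form look like a change in mass. These would be serious concerns for an equation fitted once to field material. Here, however, 200 calibration plants will grow in the same tanks and be harvested at intervals, so they should track the sizes and forms of the tagged plants. The treatments are also being compared within that calibration. The fitted exponent accommodates growth that is not proportional, and the bias correction addresses conversion back from logarithms.

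Attached organisms could inflate circumference, particularly if warming favoured them. Cleaning both plants and stones, then keeping them indoors in artificial seawater, removes the main sources of substantial fouling. Bundling once every three months is unlikely to damage such a tough, flexible alga, and handling is the same in both treatments.

Direct weighing would offer no clear improvement. Each plant is attached to a stone, retained water would add error, and detaching the holdfast would compromise the individual being followed. Estimates for single plants will carry some scatter, but averaging within tanks should reduce it, and the twelve independent tanks are correctly treated as the replicates.

I am confident that the method is suitable for following biomass in the tagged plants and that the design covers the likely sources of bias between treatments. I recommend going ahead with the measurements as proposed.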